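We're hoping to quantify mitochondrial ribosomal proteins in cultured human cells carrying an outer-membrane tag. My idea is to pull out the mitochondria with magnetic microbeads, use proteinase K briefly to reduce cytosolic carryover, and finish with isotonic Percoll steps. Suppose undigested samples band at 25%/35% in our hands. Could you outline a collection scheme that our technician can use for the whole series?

Each band marks the point where organelles encounter medium too dense to sink through, so a modest density increase can relocate them by an entire layer. Brief proteinase K treatment has this outcome in bead-purified Acanthamoeba mitochondria. They move from 25%/35% to 35%/50%, with inner and outer membranes still looking intact by electron microscopy. Whether human mitochondria follow suit isn't established, but copying your undigested position risks leaving the main band behind.

Settle the position before starting the series:

1. Halve one bead preparation and add protease to only one half. Keep temperatures, buffers and spins identical, so the enzyme is the sole difference.
2. Build two gradients, starting with 2 mL of 50% Percoll to catch denser material, followed by 2 mL of 35% and 4 mL of 25%. Each layer needs 0.28 M final sucrose.
3. Run both in swinging buckets at 4 °C and roughly 42,000 g for one hour.
4. Inspect the undisturbed tubes, then recover both interfaces separately and blot for a matrix marker.

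Tell your technician to harvest wherever that marker concentrates after digestion, sighting the band in every tube.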